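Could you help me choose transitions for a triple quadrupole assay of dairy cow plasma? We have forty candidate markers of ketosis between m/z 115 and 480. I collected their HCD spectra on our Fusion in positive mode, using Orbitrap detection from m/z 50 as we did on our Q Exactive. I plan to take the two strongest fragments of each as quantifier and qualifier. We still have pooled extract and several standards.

Reacquire the pool with a first mass near m/z 85 before you rank any fragments. The Fusion's useful range tends to end around five times the starting value, so your Q Exactive setting covers only up to about 250. For heavier markers, your ranking could pass over large, selective fragments in favor of small, widely shared ones. Moving to 85 takes you to approximately 425.

Not every lab sees this, so verify it in the same session. Inject a small, a medium and a large standard at starts of 50, 70, 85 and 100, without altering collision energy or ion filling. Watch whether the heavy fragments and residual precursor rise in absolute intensity, and use the lowest start that keeps those you need. For a candidate fragment well past 425, try one fifth of its m/z.

For markers below about 250, keep your existing spectra. They supply the ions under 85 that the new run will omit.

Then shortlist transitions from the appropriate run for each marker, and optimize their collision energies on the triple quadrupole itself.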